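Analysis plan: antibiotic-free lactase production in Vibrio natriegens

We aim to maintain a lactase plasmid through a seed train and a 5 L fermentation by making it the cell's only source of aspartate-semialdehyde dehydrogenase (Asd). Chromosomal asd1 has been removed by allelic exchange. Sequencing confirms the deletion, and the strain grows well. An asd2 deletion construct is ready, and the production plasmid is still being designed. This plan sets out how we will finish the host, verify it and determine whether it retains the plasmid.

We will introduce a plasmid-borne asd gene before deleting asd2. The customary E. coli order, deleting on diaminopimelate (DAP) medium and complementing later, is likely to yield no mutants. Added DAP does not appear to rescue V. natriegens once it cannot make this cell wall precursor, possibly because import is poor. Our first deletion says nothing about rescue, since Asd2 still supports DAP synthesis.

1. We will confirm from the genome that asd2 encodes the last remaining Asd activity.
2. We will put constitutively expressed asd1, which supports growth alone, on the lactase plasmid. The cassette will lack the deletion's homology arms and any guide target. The origin and temporary marker will be compatible with the editing plasmid.
3. After establishing that plasmid, we will delete asd2 on ordinary salt-supplemented medium without DAP. We will select for both constructs, releasing selection for the editing vector when it must excise.
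4. We will edit an empty-vector strain on DAP medium in parallel. Deletions arising only with complementation will point to failed chemical rescue. If neither strain yields deletions, we will check the editing and cassette expression.
5. We will identify mutants by PCR from outside the homology arms and by sequencing, confirming that neither chromosomal gene remains. We will not screen for DAP dependence, which complemented mutants will not show.
6. Once the editing plasmid is gone, we will withdraw antibiotics and passage for as many generations as the seed train and fermentation require. Retention will be the number of plasmid-positive colonies divided by the number tested.

This order is standard for essential genes, but the case for it here rests on failed constructions in one background, and uptake is unmeasured. Before attempting any plasmid-free host, we would shut off a tightly regulated complementing copy and compare growth across DAP concentrations, with lysine, threonine and methionine present.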